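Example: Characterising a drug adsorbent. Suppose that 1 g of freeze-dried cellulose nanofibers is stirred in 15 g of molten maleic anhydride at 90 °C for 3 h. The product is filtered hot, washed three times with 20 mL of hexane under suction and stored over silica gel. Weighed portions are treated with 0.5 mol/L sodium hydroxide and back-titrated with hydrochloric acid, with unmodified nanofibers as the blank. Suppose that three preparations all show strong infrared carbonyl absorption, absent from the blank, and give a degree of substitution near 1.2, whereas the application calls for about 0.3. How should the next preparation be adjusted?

Back-titration counts everything that consumes alkali, whether or not it is attached to cellulose. Maleic anhydride freezes at about 53 °C and dissolves poorly in hexane, so melt held in the porous filter cake will solidify and largely survive three brief rinses. Each free molecule then consumes two hydroxides, just as a bound half-ester does on neutralisation and saponification. It also absorbs in the carbonyl region, and the untreated blank corrects for neither effect.

Could enough remain to matter? The gap between substitution values of 0.3 and 1.2 corresponds to roughly 0.55 g of anhydride per gram of cellulose, under 4% of the melt. The cake could easily retain that much in all three preparations.

The value of 1.2 therefore gives no basis for reducing the time, temperature or reagent. Change the washing first: use acetone, then water until the washings are neutral, and dry to constant mass. Check that the anhydride bands near 1780 and 1850 cm⁻¹ are absent, and titrate again. Adjust the reaction only once further washing leaves the value unchanged.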